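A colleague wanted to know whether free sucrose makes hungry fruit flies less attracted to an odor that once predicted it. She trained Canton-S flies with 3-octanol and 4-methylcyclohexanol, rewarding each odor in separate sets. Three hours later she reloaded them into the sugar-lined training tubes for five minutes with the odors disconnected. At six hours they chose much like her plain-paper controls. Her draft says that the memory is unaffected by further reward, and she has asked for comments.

Repeating the sugar step in the maze is the natural design, but sucrose given there leaves learned approach intact even when the memory can be weakened. The draft's conclusion therefore does not follow.

She should move the exposure into vials like those used for starvation, holding 3 ml of 1% agar in a 25 ml vial. At three hours, one group gets five minutes with dried sucrose paper while another gets plain paper. Neither vial should be scented, since an unfamiliar odor alongside the sugar preserves the memory. Both groups then wait on sugar-free agar until the six-hour test.

The score is rewarded-odor choices minus other choices, divided by all choices. She needs at least ten replicates per condition, each averaging two reciprocally trained sets, and her controls must still remember.

Nobody knows why vials work. They also work for flies trained in vials, so she should not credit a change of surroundings. Support is limited to one laboratory, and keeping a maze-exposed group would let her check the difference herself.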